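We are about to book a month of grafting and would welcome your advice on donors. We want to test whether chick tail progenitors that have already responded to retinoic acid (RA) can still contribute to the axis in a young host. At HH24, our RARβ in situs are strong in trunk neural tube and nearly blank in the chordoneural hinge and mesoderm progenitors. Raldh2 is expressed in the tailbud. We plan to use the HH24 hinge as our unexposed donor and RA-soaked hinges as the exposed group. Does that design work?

Choose your donors from a Crabp2 map, validated in the tailbud, before grafting anything. RARβ underreports RA activity in the late chick tail, however well it stains the trunk. The neural hinge is probably already responding by HH24, so you could end up comparing two exposed groups and concluding that RA makes no difference.

1. Prepare antisense Crabp2 probe from the coding region of about 414 bases with short flanks, and verify that the clone is not Crabp1. Crabp2 uses DR1/DR2 response elements and RARβ uses DR5, which is a plausible but unproven reason for their different behaviour.
2. Stain embryos from HH19 to HH26. Stain stage-matched siblings for Raldh2 and Cyp26a to show where RA can be made and destroyed.
3. Take medial sagittal, lateral sagittal and transverse sections. Score mesoderm progenitors, neural hinge and notochord hinge separately. Expect the progenitors to stain at HH19-22 while the hinge does not. The neural hinge and most medial progenitors should join by HH24, and a few distal notochord cells by HH26.
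4. Test whether this staining depends on RA. Culture matched HH19-22 tailbuds for 24 hours in vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM), then develop them side by side. RA should strengthen the stain, but loss under the inhibitors is what justifies using the map. Allow several explants per group, since about a quarter may show no clear reduction with antagonists.
5. If the pattern holds, take HH19-22 hinges and divide them between vehicle and RA before grafting. This also keeps donor age equal. Stain spare pieces from both groups to check the dissection and the response.

Describe the control donors as having no detectable Crabp2 response. The expected pattern rests on limited, qualitative evidence, and Crabp2 may have its own blind spots, so a blank hinge does not prove that it has never encountered RA.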